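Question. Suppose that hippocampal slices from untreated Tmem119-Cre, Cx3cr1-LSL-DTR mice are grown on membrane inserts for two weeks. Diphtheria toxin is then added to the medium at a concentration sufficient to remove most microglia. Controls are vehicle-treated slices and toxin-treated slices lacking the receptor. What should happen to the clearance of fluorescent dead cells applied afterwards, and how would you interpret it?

Model answer. Killing here is directed by marker genes. Any exposed cell sharing those markers may die too, and its work would then be credited to the intended target.

This matters when these mice are injected. Their lung interstitial macrophages express both genes and disappear at about one tenth of the dose known to reduce microglia. A whole-animal pilot must therefore choose organs from expression data and sample early, at low doses as well as high.

For a distant population to confuse the result, however, it must encounter the toxin. These donors never receive any, and the dish contains no lung or other peripheral organ.

Microglia are the principal phagocytes of the slice, so clearance should slow. Compare the remaining fluorescent cells with both planned controls, and interpret slower clearance in the usual way, as a consequence of microglial depletion.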